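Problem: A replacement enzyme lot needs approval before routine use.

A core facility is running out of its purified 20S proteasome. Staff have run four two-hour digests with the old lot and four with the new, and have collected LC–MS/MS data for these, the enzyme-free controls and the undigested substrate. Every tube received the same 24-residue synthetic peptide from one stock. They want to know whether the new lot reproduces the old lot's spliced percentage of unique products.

Diagnosis: Overall spliced percentages can mislead when the substrates being compared differ in length. Roughly half of the products that retain a substrate end are spliced, compared with a little over a tenth of internal products. Short substrates yield proportionally more of the first kind and so appear to splice more readily. Such comparisons need separate terminal and internal figures.

Here both lots received the same peptide. Its length, ends and synthesis impurities are identical in every tube, so a difference between substrates cannot account for any gap. Compare the overall percentages directly.

Procedure:

1. Decide how large a difference the facility can accept, using the normal repeatability of the assay as a guide.
2. Check that the lots consumed similar amounts of substrate, because more extensive digestion allows more products to re-enter the enzyme.
3. Search every file with identical settings and acceptance criteria.
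4. Apply the routine cleanup equally to both lots. Drop anything found in the enzyme-free controls and anything sharing a junction with a faulty precursor in the undigested stock. One exclusion list serves all eight digests.
5. For each digest, count every remaining sequence once and calculate 100 × spliced products / all products.
6. Calculate the difference between the lot means and its confidence interval. Use separate digests as replicates, since repeat injections capture only measurement variation.

Decision: Approve the new lot on this criterion if the whole interval lies within the chosen tolerance. If the interval crosses a tolerance limit, run more digests. If it lies wholly outside, check the activity, purity and handling of the new preparation.

Record the percentage as a benchmark of sequence diversity for this peptide and this pipeline. It does not give the molar yield of spliced material or the share to expect from whole proteins.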